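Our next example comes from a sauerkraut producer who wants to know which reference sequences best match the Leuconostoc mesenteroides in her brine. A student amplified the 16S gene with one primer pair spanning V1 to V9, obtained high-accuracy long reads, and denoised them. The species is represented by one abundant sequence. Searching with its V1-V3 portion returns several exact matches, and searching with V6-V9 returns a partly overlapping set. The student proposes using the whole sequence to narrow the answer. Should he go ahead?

Notice that one primer pair produced the entire sequence. Those two portions were copied together and read together on the same molecules, so the student can go ahead.

When would we hesitate to combine regions? We would hesitate if they came from separate PCRs and we were feeding their counts to a mixture model such as SMURF. That model expects each reference to contribute equally wherever it amplifies. Give it too many reads from one region, and it may account for them by bringing in additional references. Erroneous reads can do something similar. With such data, you reconstruct each region alone as well as jointly and compare how ambiguous the answers are.

Here, every read that covers the first portion also covers the second. There is no regional surplus, and nobody is fitting counts. The student is matching one well-supported sequence. Any reference identical to the whole must be identical to both parts, so the list can only shrink or stay the same. PCR may still distort how abundant Leuconostoc looks beside its neighbors, but the producer did not ask about that.

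The work is therefore routine. First, confirm that the primers were trimmed and chimeras removed, because either can spoil a match. Second, search the complete sequence against a curated database of full-length genes. Third, keep the references that match across its whole length, checking coverage so that a short fragment does not pass as a perfect hit. Fourth, report every tied reference, since these data cannot separate them. If nothing matches exactly, give the nearest entries and their differences, because her organism's sequence may never have been deposited.

Finally, he should tell her that different strains can share an identical 16S gene. With that qualification, the full-length result is the one to send.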